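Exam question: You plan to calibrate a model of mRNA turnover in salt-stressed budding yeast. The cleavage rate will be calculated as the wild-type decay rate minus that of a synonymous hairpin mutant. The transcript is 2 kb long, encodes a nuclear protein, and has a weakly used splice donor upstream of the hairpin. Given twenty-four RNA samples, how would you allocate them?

Model answer: The subtraction assumes that the control lacks one process and gains none. Whenever a control is made by rewriting a message, it may acquire a new route of loss, which cancels part of the difference. Replication cannot reveal this.

Here the rewritten bases could give the donor a new acceptor. The spliced products would probably be degraded, so the model would receive too low a cleavage rate.

Because silent changes can install a second decay signal, I would validate the control first. I would screen its sequence for new acceptors and build an in-frame deletion of a few codons at the hairpin tip. Twelve samples would cover wild type, substitution and deletion, each with and without the donor, early in stress and after an hour, since splicing-mediated decay can pause after salt shock. Northern blots would check cleavage, and RT-PCR would check junctions. If added splicing matters, disabling the donor should bring the substitution's full-length RNA up to the matching deletion's. The other twelve would go to decay curves for wild type and an uncleaved allele without new junctions.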